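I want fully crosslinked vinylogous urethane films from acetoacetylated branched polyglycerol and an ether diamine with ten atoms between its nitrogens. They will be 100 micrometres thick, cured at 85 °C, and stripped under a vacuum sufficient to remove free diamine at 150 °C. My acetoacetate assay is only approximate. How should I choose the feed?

An uncertain assay invites a generous excess, and oversupply can divert material into the wrong product. Concentrated mineral solutions can leave disordered deposits on tooth enamel, probably because precipitation outruns guided growth.

For surplus diamine to do lasting harm, however, it needs a dead end. With 1,3-diaminopropane, singly attached molecules probably curl into six-membered aminals that survive stripping, so Tg falls at high feed. Your spacer would have to close a thirteen-membered ring, which is unfavourable. Long ether diamines instead give a Tg that rises to stoichiometry and levels off.

Use an excess that comfortably covers your assay's uncertainty, say 1.5–2 amine groups per acetoacetate. Cure and strip to constant mass as usual. As free diamine leaves, transamination will turn the pendant amines into crosslinks.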